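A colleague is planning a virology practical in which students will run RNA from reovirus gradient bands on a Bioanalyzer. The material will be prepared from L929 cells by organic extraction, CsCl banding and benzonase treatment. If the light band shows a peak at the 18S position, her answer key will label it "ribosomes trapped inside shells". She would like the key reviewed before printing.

That label claims more than a trace can show. This procedure leaves host RNA at the light-band position even from uninfected L929 cells, so surviving benzonase does not place an RNA inside a capsid.

Process the same number of uninfected cells identically, collect the matching position, and run equal volumes side by side. A comparable peak means background can explain much of the signal. A peak confined to the band would still need a direct test of enclosure. Add the mock lane and print the label as "18S-sized RNA, location undetermined".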